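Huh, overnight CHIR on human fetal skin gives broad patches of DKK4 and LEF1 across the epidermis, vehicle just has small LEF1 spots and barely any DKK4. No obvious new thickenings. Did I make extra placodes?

Probably not, at least not yet. CHIR activates Wnt signalling broadly, and DKK4 and LEF1 are both Wnt targets, so patches without thickening most likely show a direct drug response. The small LEF1 spots in vehicle may be your endogenous placodes. Unlike mouse placodes, human ones seem to express very little DKK4 unless stimulated, so don't use it to count them.

Overnight may also be too short for morphogenesis. Wash out the CHIR and follow explants for another two to four days, alongside vehicle and a roughly threefold lower dose from the same donor and site, since sustained activation can disrupt patterning.

Meanwhile, stain spare sections for SHH and EDAR, with SOX2 for dermal condensates (check for clustered nuclei too, as SOX2 can miss the earliest human ones). I'd call them extra placodes if you find more discrete foci per area than in vehicle, with packed, elongated basal cells and ideally a condensate underneath.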